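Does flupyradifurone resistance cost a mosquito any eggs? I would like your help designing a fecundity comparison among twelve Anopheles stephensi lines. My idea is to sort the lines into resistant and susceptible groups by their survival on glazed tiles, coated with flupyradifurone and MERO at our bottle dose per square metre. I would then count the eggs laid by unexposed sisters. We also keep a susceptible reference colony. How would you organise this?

Survival on a tile reflects the deposit's potency as well as the mosquito's resistance. Flupyradifurone with MERO kills your species less effectively on tiles than in bottles, so your "resistant" group could contain susceptible lines.

First run a tile dose series on the reference colony at 2000 ppm MERO, including MERO-only, acetone-only and bare controls. Cover several orders of magnitude; full kill will probably take more than 500 mg/m². Fit the curve and try twice the 99.9% lethal concentration as a provisional dose. Sort your twelve lines at that dose and MERO level, then compare egg counts.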